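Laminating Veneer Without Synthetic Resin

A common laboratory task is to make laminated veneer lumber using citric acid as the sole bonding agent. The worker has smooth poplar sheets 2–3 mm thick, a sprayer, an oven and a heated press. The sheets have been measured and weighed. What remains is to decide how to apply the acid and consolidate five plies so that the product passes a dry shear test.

Each joint should pair one acid-treated surface with one bare surface. Gluing habit suggests coating both, but equally coated faces can delaminate severely. The acid esterifies hydroxyl groups in lignin and carbohydrates, making the wood its own adhesive, so close contact is essential.

Spray the tops of four sheets with 50% aqueous acid at 134 g of solution per square metre. Mark them and dry the veneers for six hours at 60 °C. Stack them marks upward, with parallel grain, beneath an untreated fifth sheet. Press at 180 °C, holding 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. Cut edges should be closed, and dry shear should reach at least 1 N/mm².

These conditions are not optimised. The case against coating both surfaces is qualitative, and the doubled dose could be responsible. To check, compare replicate panels carrying a full dose on one face, half on each and a full dose on each. Other species, crossed plies and wet service require separate trials.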